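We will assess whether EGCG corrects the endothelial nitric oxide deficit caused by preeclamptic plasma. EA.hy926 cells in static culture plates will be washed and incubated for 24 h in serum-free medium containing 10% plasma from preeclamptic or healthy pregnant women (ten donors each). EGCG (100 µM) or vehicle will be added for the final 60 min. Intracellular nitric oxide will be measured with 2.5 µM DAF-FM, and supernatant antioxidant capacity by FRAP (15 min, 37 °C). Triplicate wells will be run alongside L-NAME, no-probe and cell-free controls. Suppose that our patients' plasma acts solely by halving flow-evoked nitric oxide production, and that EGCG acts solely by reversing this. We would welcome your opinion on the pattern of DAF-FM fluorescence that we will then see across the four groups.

Let's start with what each well contains. We have healthy or preeclamptic plasma, each with vehicle or EGCG, and all four groups sit in still medium. The nitric oxide they make is basal production, plus any response to agonists in the plasma. The defect we have supposed lies entirely in the extra production evoked by flow.

So how much flow do we have? Vascular endothelium typically experiences shear of roughly 1 to 20 dyn/cm², whereas a resting plate provides essentially none. Washing and pipetting give brief disturbances, but these are unlikely to contribute much to the accumulated DAF-FM signal. To see even a 20% deficit, we would need flow-evoked production to supply 40% of the healthy signal. Here, the plasma has almost nothing to halve, and EGCG has almost nothing to restore. Our controls would not warn us, because L-NAME can lower basal fluorescence and make the assay look entirely sound.

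We should also ask whether the probe's background cancels between EGCG and vehicle. At 100 µM, EGCG can oxidise in medium, generate peroxide and alter the chemistry that makes DAF-FM fluorescent. Cell-free wells capture only part of that, so we would also want EGCG with L-NAME. Such interference could shift both EGCG groups, but it would not create a preeclamptic deficit. Likewise, FRAP will probably rise in both because EGCG reduces ferric iron directly, which says nothing about rescue.

Under our supposition, we should see about the same DAF-FM fluorescence in all four groups, with no preeclamptic deficit and no EGCG correction, even though the hypothesis is true. To test it, we need to apply laminar shear, say 10 to 15 dyn/cm², during EGCG treatment and probe measurement, with matched static cultures. We should then see the flow-evoked increment halved by preeclamptic plasma and restored by EGCG, with both healthy groups alike.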